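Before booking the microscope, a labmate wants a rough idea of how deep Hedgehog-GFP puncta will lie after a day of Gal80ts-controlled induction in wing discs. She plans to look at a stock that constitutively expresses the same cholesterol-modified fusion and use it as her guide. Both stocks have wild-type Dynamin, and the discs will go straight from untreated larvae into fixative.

Her shortcut is reasonable. It would be misleading under an endocytosis block, where constitutive expression produces a basal membrane buildup that is not seen for protein induced as the block starts. Her larvae, though, have working Dynamin throughout, including during the warm induction. With endocytosis intact, the two schemes place puncta at much the same depths, and a rough depth is all she needs. She should use the constitutive stock as her guide and book the session.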